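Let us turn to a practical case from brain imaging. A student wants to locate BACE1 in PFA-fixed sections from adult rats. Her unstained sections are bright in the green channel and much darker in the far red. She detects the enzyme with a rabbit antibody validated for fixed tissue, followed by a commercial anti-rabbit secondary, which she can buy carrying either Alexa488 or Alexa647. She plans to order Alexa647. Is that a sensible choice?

A dye can control binding when it is about as large as the molecule carrying it. On a small BACE1 inhibitor, even with an exposed linker, Alexa647 can weaken affinity and leave fixed samples unstained, so there you choose for binding first. Our student, however, is using antibodies. Her dye sits on a secondary roughly a hundred times its mass, while an unlabeled primary recognizes the enzyme. She can therefore choose by background. She should order Alexa647, stain as usual and include her routine control without primary antibody.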